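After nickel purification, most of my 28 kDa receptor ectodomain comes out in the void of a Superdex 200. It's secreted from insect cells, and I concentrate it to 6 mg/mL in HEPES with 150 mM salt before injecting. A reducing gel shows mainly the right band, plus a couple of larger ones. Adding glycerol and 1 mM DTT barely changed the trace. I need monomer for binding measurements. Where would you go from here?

My best bet is aggregation during concentration, though the protein may already be secreted as misfolded, disulfide-linked oligomers. The DTT result doesn't exclude those, since 1 mM may not reach buried bonds.

1. Inject fresh, unconcentrated nickel eluate. If monomer improves, remove imidazole promptly, stay below about 1 mg/mL and use several injections. Adding 2 mM EDTA after elution counters bridging by leached nickel, provided your receptor needs no metal.
2. Run the void fraction with and without reductant, adding 20 mM N-ethylmaleimide to the nonreduced sample. Blot for the tag, including culture medium, to see whether the larger bands are yours. A ladder that collapses on reduction indicates disulfide linkage.
3. If that ladder is already in the medium, harvest earlier and check the construct for unpaired cysteines or boundaries that split a disulfide pair. A cleavable MBP fusion or mammalian expression is the fallback.
4. If the aggregates are noncovalent, try fresh preparations in 300 to 500 mM salt or 200 mM arginine, at least one pH unit from the pI.

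Leave out DTT, which can break native ectodomain disulfides. Meanwhile, collect whatever monomer you have and reinject some the next day. If it stays monomeric, you may already have enough, since immobilizing it for SPR or BLI takes only micrograms.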